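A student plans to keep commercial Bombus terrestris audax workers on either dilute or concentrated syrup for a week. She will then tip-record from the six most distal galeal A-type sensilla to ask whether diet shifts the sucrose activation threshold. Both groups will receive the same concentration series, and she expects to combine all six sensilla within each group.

**1. Which sensilla should enter the comparison?**

She should use sensilla 1–3 in both groups. Sensilla 4–6 fire more to plain water, and practical experience is that sorting does not separate these spikes from those of the main sugar neuron. Combining all six mixes more water firing into both thresholds.

**2. Would a water subtraction or a position term justify keeping all six?**

Both assume a background that stays constant across stimuli. Yet lactose, xylose and mannose above about 10 mM shut down water firing. Whether sucrose also lowers it is unsettled, so she cannot count on a fixed correction, even one applied identically to both diets.

**3. How should she obtain the two thresholds?**

She should present demineralised water alongside a sucrose series including 10, 100 and 1,000 mM, since quieter sensilla are not necessarily silent. Using only sensilla 1–3, she fits a mixed model with diet, concentration and their interaction, plus bee as a random effect. Each group's threshold is the lowest concentration exceeding that group's water response at post hoc p<0.05.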